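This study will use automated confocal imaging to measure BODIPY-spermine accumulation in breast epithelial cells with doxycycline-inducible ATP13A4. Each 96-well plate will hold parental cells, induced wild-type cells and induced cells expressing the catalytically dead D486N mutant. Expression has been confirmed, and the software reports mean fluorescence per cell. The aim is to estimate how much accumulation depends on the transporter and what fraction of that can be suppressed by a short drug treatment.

The primary blocker will be methylglyoxal bis(guanylhydrazone), abbreviated MGBG, a competitor for polyamine uptake. Every line will receive vehicle or 10 µM MGBG for 30 minutes, followed by 1 µM probe for two hours, washing and imaging.

Benzyl viologen will not define the baseline. It can lower native uptake in breast cancer cells while leaving uptake in ATP13A4-overexpressing epithelial cells intact. Whatever the instrument, equating drug-sensitive fluorescence with transport could therefore score an active protein as inactive. Because this behavior is known from just one overexpression background, a pilot will include both drugs, with benzyl viologen at 1 mM for 90 minutes.

After background correction, transporter-dependent accumulation will be the difference between wild-type and D486N vehicle wells. The suppressed fraction will be calculated for each plate as 1 − (wild-type MGBG − D486N MGBG)/(wild-type vehicle − D486N vehicle).

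Viability will be scored in parallel, as overexpressers are more sensitive to MGBG. Blockade may be partial and MGBG has other targets, so attribution to ATP13A4 will rest on the genetic comparison.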